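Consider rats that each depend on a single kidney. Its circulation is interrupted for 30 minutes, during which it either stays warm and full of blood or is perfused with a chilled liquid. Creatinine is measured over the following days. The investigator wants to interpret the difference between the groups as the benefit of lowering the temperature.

Write flushed injury as W − C + F + S, where W is warm injury, C is cooling's benefit, F is fluid damage and S is added surgical damage. Subtracting the clamp group leaves F + S − C. Here W is small, so cooling has little to save, and saline can make the difference positive and lasting, similarly at 4 and 15 °C. Reduce F with preservation solution, best used at 4 °C. Since evidence is slim and laboratories differ, verify this by crossing fluid with temperature and estimating S with unflushed, vessel-repaired controls.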